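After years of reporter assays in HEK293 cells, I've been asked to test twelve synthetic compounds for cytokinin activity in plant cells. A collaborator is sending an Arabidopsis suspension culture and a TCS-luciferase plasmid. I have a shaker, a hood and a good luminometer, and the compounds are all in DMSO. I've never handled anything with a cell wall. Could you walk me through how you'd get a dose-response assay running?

I'd digest the walls off and transfect the resulting protoplasts with PEG. After that it's much like a HEK assay, except that the cells need osmotic support, wide-bore tips and gentle 100 g spins.

- Grow the culture as your collaborator does, ideally without cytokinin, and harvest three to four days after subculture.
- Digest for three to four hours in 1% cellulase R-10, 0.25% Macerozyme, 0.4 M mannitol, 10 mM calcium chloride and 20 mM MES, pH 5.7, until cells are spherical.
- Filter through 70 µm mesh, wash twice in W5, rest on ice for 30 minutes and resuspend in MMg at a million per ml. Yoo, Cho and Sheen (2007, Nature Protocols) give the buffer recipes.
- Per 100 µl, add 10 µg plasmid in 10 µl and 110 µl of 40% PEG 4000 with mannitol and calcium. After ten minutes, dilute with W5, spin and resuspend in WI.
- Rest for about six hours. Waiting overnight, as you would with HEK cells, can hide most of the induction, probably because luciferase accumulates without hormone.
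- Pool transfections to equalize efficiency, then plate 20,000 cells per white well with 0.5 mM D-luciferin.
- Record a baseline for an hour, add compounds and set automatic hourly reads for six hours at room temperature, then read again next morning.

Start with trans-zeatin alone, from 0.1 nM to 1 µM, and check whether a four, six or eight hour rest best separates it from solvent. Once that gives a reproducible curve, test compounds from 1 nM to 30 µM in triplicate on three preparations, holding DMSO at 0.1%. A parallel constitutive luciferase control will expose toxicity or luciferase inhibition.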